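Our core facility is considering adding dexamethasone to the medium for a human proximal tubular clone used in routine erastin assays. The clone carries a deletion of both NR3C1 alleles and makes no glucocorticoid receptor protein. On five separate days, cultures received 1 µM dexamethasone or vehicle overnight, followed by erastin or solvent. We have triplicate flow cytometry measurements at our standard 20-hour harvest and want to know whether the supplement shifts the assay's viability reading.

A hasty result from one harvest could give the wrong direction for later times if these were ordinary tubular cells. In those, dexamethasone can increase erastin killing early yet reduce it later, probably because ferritin induction restricts iron enough to outweigh lost glutathione. That protection requires the glucocorticoid receptor. Our clone has none, so we will use the standard endpoint analysis.

**Outcome.** Viability will be the fraction of cells negative for both annexin V and 7-AAD, with identical gates across arms. We will average triplicates, leaving five independent pairs.

**Controls.** Wells without erastin will show whether the supplement alters baseline viability.

**Estimate.** For each day, we will subtract viability with vehicle and erastin from viability with dexamethasone and erastin. The 95% confidence interval is the mean difference ± 2.776 × SD/√5, where SD is the standard deviation of those differences.

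**Decision.** We will accept the supplement if the whole interval lies within the facility's existing assay tolerance. The conclusion will cover this clone at 20 hours, and needs no added harvests or iron measurements.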